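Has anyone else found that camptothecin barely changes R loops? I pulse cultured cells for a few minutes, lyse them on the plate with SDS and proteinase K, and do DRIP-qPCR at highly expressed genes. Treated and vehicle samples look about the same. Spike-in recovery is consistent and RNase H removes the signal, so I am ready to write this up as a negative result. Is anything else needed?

Repeat it with a washout first. Rinse both groups with PBS, leave them in warm, drug-free medium for 15 minutes at 37°C, and then lyse.

This lets trapped topoisomerase I rejoin the DNA. Direct SDS lysis leaves permanent nicks instead, which seem to release nearby hybrids during extraction and can wipe out a real gain. Vehicle samples are mostly spared, and neither of your controls detects the loss.

Fifteen minutes is a starting point based on limited evidence, so run immediate lysis alongside and look for stronger induction after recovery.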